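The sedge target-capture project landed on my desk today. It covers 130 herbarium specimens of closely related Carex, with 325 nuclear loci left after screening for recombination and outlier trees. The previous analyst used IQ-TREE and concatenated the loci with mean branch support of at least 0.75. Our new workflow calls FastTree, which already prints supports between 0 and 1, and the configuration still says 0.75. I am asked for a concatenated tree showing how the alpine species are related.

What worries me is that the program changed while the threshold stayed put. Sharing a 0–1 range does not make two measures equivalent. FastTree's SH-like supports average much higher than IQ-TREE's SH-aLRT, so a filter that once rejected a large share of loci could now accept nearly all of them without any warning. Getting the sequences from capture baits does not protect me, because the difference arises when the trees are scored.

The simplest remedy is to restore IQ-TREE for this step, with one locus on each core:

`iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`

I should budget several times the FastTree runtime, and I can narrow the candidate models with `-mset`. Each locus gets the sum of its internal supports, counting zeros, divided by the number of internal branches and then by 100. On that scale, 0.75 is a reasonable starting point.

If the workflow has to keep FastTree, I will use a double-precision build with `-nt -gtr -gamma` and score about 50 representative loci in both programs. I will choose the FastTree threshold that best matches IQ-TREE's keep-or-drop decisions, expecting it to exceed 0.75. That recipe is untested, so I must verify it on other loci. If the two rankings differ badly, no threshold will help and I will insist on IQ-TREE. The evidence for the gap's size is narrow and comes from bacteria, so paired scores would also tell me how large it is in sedges.

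Either way, I will plot the scores and count the survivors. I will then infer the concatenated tree in IQ-TREE, with model selection and several independent searches, and compare the alpine relationships with those from all 325 loci. Matching trees tell me little if hardly anything was dropped, and filtering need not improve accuracy. My write-up will list the program, models, threshold and proportion kept.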